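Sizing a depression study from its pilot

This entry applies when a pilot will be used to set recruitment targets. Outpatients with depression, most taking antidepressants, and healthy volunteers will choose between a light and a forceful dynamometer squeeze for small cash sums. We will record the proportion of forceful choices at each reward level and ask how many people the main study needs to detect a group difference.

1. Count, by group, the people who choose hard on every trial. In some grip samples they make up about a quarter of depressed patients, roughly triple the control rate. They lift the patient average at low reward, which is easily mistaken for greater willingness throughout the group.
2. Estimate group differences at low reward, at high reward and in the rise between them, with and without these people. Attach confidence intervals. Labs get different results here, so our own pilot must be checked.
3. Mark any high-reward deficit seen only after exclusion as provisional. It is probably a hidden deficit, but dropping more top scorers from one group lowers its mean regardless.
4. Allow for the power that exclusion costs. Divide the number needed by the fraction retained, so keeping three quarters means recruiting a third more.
5. Set the target. If the subgroup is rare and balanced and the estimates hold steady, size the study for the full sample. Otherwise, size it for both analyses and recruit the larger number.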